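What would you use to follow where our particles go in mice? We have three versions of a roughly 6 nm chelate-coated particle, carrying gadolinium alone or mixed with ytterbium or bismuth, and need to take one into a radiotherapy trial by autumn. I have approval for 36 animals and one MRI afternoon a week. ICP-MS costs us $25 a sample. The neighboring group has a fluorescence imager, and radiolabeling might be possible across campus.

I'd use ICP-MS to choose the particle, and MRI with blood levels to choose when to irradiate. ICP-MS measures all three metals directly, whereas MRI signal depends on each formulation's gadolinium content and relaxivity.

1. Measure each batch's metal ratios and relaxivity, and check spike recovery from tissue digested in nitric acid and peroxide. Tell the facility about the bismuth, since it's a common internal standard. Compare sizes by Taylor dispersion if available, because near 6 nm, a shift that light scattering misses may slow renal clearance.
2. Scan three tumor-bearing mice per formulation at your intended treatment dose, typically around 0.1 mmol metal/kg intravenously. Acquire T1 maps before injection and at about 15 minutes, one hour and four hours, with a small blood sample at each postinjection scan. Allow three or four afternoons, and collect tissues at 24 hours.
3. Use five more per formulation for tissue collection when its blood and muscle levels have fallen but tumor content remains high, which may be well after peak uptake. Add three untreated controls. That leaves nine for retention of the winner at one to two weeks and replacements.
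4. Analyze tumor, blood, kidney, liver, spleen and muscle, costing $5,400 for all 36, plus $675 for serial blood. Freeze femurs to check for released metal later.

Choose on tumor concentration, tumor-to-muscle and tumor-to-blood ratios, and kidney and liver retention. Metal ratios that drift from the injected stock suggest the particle is losing metal.

Radiolabeling is worthwhile if the trial requires whole-body kinetics and your colleagues already have a working method. I'd skip fluorescence, because a dye can change where such small particles go.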